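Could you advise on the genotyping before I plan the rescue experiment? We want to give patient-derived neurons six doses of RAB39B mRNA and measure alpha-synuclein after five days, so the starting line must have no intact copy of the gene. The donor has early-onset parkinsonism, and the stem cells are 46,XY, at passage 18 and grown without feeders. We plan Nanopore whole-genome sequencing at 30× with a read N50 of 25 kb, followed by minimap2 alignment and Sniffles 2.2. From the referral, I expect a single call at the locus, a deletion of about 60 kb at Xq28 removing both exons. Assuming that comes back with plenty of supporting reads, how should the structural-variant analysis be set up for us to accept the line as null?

Does a well-supported deletion call prove the line is null? It shows that some molecules join the two flanks. You need to know that the missing sequence survives nowhere in the culture.

Could a second X carry it? The line is 46,XY, so ordinarily not. That also means I expect about 30 ÷ 2 = 15-fold coverage around the locus.

Could the gene have moved, or been duplicated before one copy was lost? Xq28 is rich in repeats and prone to rearrangement, so this is a risk. A 25 kb read can span the deletion junction while revealing nothing about a 60 kb segment inserted elsewhere, and Sniffles might not report that insertion clearly. However, reads from a displaced copy would still align to RAB39B in the reference. Depth inside the deletion therefore tests what the call cannot.

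Could some cells retain the gene? Donor mosaicism or a mixed culture is possible, and default germline calling would not exclude it. Nor would this depth: if 10% of cells were intact, the chance of missing them among fifteen reads is 0.9 to the fifteenth power, or about 21%.

Could foreign DNA mislead me? Feeder-free growth removes mouse cells as a source, so convincing reads over the exons would need explaining.

What would I do, then? I would align to the whole genome and run Sniffles normally, but accept the line only if the junction is accompanied by essentially zero depth across both exons and normal coverage on the flanks. Count supplementary and low-mapping-quality alignments too, inspecting any that appear. As one precaution against a minor intact population, run droplet digital PCR for both exons on the bank you will differentiate, with a normal male control.

I expect a true null and am fairly confident of it, but the deletion call alone would not persuade me.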